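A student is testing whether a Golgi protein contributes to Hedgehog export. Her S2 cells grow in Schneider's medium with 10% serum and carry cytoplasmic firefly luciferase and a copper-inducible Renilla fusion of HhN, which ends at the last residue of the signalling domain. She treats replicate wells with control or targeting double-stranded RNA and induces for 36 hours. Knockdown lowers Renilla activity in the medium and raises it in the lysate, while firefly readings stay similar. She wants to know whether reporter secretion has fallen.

Question 1. When can ordinary growth medium make a Hedgehog secretion assay misleading, and does that apply here?

Answer. The difficulty arises when insect cells overexpress full-length Hedgehog. That precursor needs cholesterol to cleave itself, and the cells depend on their medium for sterols. If serum supplies too little, precursor collects in the endoplasmic reticulum and adds to the lysate signal. Such experiments call for cholesterol before and during expression. Her construct, however, ends with the signalling domain. It has no autoprocessing domain and receives no cholesterol, so there is no cleavage to stall. Supplementation is not expected to increase its secretion, and she can keep her usual medium.

Question 2. How should she analyse the readings?

Answer. She should use the ordinary secretion ratio. First she subtracts the appropriate blank from each reading and scales it to the total volume of medium or lysate. Next she calculates R = medium Renilla activity/lysate Renilla activity for each well. She then divides the mean knockdown R by the mean control R from the same plate. Finally, she inspects firefly values for unhealthy wells and repeats the experiment with independent cultures to estimate variation. No correction for precursor is needed, because this construct produces none.

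Question 3. What may she conclude?

Answer. Less reporter outside and more inside, with steady firefly activity, supports the straightforward reading that the treatment reduces HhN secretion. To attribute this to the intended gene, she should confirm depletion and reproduce the effect with a second, non-overlapping double-stranded RNA. Some signal in control lysates is normal, since HhN accumulates in the endoplasmic reticulum and Golgi. Her conclusion should name HhN specifically, because mature, cholesterol-modified Hedgehog traffics differently and may not depend on the Golgi protein to the same degree.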